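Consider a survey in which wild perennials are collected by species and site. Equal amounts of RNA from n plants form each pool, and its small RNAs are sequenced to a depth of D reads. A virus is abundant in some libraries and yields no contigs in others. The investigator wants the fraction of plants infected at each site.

Scoring the empty libraries as zero could label fully infected sites virus-free. To see why, suppose k plants are infected, and viral molecules average a fraction y of their small RNAs. Then

expected viral reads ≈ D × (k/n) × y.

Reads reveal only the product ky. Deriving a detection limit from a strong pool assumes that y is shared, yet y reflects virus abundance and host silencing and can differ around a thousandfold. When y is tiny, even k = n may produce no contig.

Hence k must be measured separately:

1. Retain an aliquot from every plant.
2. Draw candidates from all libraries and local records, and map each library against them.
3. Screen every pool for every candidate by RT-PCR, whatever its read count. Use primers matching local sequences, both kinds of control, product sequencing and re-extraction of surprises.
4. Test each member of the amplifying pools, and report k/n with a binomial interval.

How often y is this low remains poorly known, and step 3 checks it locally. Without these tests, k stays undetermined.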